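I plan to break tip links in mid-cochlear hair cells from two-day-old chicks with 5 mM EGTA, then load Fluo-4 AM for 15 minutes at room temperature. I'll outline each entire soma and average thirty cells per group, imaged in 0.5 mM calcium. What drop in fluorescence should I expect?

Your outline pools unlike parts, and whatever fails to respond will mute whatever does. Movement researchers meet this when early learning trials, pooled with settled ones, pull down their estimate of how strongly people correct errors.

Your troublesome portion is the top of the soma, so expect too small a drop. If half your starting signal were fixed, a true 50% fall would read as 25%.

Dye beneath the cuticular plate appears to be trapped in organelles, even with your loading conditions, and stays bright after tip links break. Reslice your stacks lengthwise and measure from halfway down the cell to just inside its base, keeping below any puncta by the same rule in both groups. There, expect about half of control fluorescence.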